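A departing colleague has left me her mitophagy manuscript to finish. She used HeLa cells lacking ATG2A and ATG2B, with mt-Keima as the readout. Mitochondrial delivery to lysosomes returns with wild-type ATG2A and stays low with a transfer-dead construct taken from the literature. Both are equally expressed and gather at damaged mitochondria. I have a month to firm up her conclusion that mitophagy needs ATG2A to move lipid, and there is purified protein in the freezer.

Most people would start by confirming the mutant in a bulk transfer assay, and that was my first thought. But a low signal could equally mean that it fails to hold liposomes together. Nor does recruitment to mitochondria prove that it bridges two membranes. Poor tethering has been reported for several such mutants, though only briefly, in vitro and without numbers.

Unless someone has already tested this exact construct under relevant conditions, my month goes to tethering. I'll titrate mutant and wild type onto bead-bound membranes and measure capture of fluorescent liposomes, alongside beads without protein. The low concentrations matter most, because excess protein could mask a defect.

With NBD/rhodamine donors and matched lipids, sizes and partners, I can follow transfer too. I'll calculate R = (NBD − bleed-through) / rhodamine, then divide by the no-protein R. Values above one indicate dequenching beyond mere binding.

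If only transfer is lost, her conclusion is supported. If capture also drops, or I run out of time, I'll write that the failed rescue fits a transfer requirement but could reflect impaired tethering.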